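Can a finding replicate in new participants and still hinge on the analyst? When neural network layers are matched to brain responses to sound, fresh listeners can return the same best layer. Yet regression, which reweights network features, and similarity analysis, which does not, often choose different layers. Adding listeners is unlikely to reconcile them.

Any estimate of reliability covers only the things that were allowed to vary.

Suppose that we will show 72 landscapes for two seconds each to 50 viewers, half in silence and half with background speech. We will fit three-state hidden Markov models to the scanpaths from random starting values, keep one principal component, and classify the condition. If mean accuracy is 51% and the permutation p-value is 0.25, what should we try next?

The permutation test varies labels, much as the imaging analysis varies listeners, while the seed stays fixed like the metric. For scanpaths this brief, changing the seed can carry a result across the significance threshold in either direction, despite averaging over many images. Concluding that speech leaves gaze unaffected would be premature.

The next step is to repeat the entire analysis across seeds. Two metrics can simply be set side by side, but seeds are random draws and need a larger sample, so list at least ten before looking. Refit every model under each, cross-validate, and perform about 2,000 participant-level shuffles, checking that they average near 50%. Do not keep each image's best seed, which can add roughly ten spurious percentage points. Publish all the accuracies, chance levels and p-values, including the first, and if only some seeds reach significance, say that the effect is fragile.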